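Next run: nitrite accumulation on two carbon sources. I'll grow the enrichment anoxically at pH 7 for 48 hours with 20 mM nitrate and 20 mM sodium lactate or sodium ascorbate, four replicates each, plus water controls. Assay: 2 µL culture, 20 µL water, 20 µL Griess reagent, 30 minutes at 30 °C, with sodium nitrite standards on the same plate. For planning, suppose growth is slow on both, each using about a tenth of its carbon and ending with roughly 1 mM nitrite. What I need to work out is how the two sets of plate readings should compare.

Follow a nitrite ion from your culture into the well. For 48 hours at pH 7 it is almost entirely unprotonated, so it can coexist with ascorbate with little chemical reaction. It is still there when you sample, but so is about 18 mM of unused carbon source, well protected from oxidation by the anoxic conditions.

In the 42 µL assay, nitrite is about 48 µM and lactate or ascorbate about 0.86 mM. Neither absorbs appreciably at 540 nm. The trouble starts when the acidic Griess reagent turns nitrite into nitrous acid, which must diazotise sulfanilamide to give colour. Lactate leaves that step alone. Ascorbate rapidly reduces the nitrosating species to nitric oxide and can also attack the diazonium intermediate before it couples.

Dilution doesn't rescue you, because ascorbate stays in roughly eighteenfold excess over nitrite, and a few minutes in air will remove little of it. Some nitric oxide may reoxidise and give colour, but you can't count on full recovery. Your water controls and ordinary standards will look fine because they contain no ascorbate.

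Expect the lactate cultures to read near the true 1 mM and the ascorbate cultures to read substantially lower, possibly near blank, despite equal nitrite. The exact loss depends on the reagent formulation, so spike nitrite into spent medium from each to measure it. For the real comparison, remove ascorbate with ascorbate oxidase in aerated aliquots at near-neutral pH before adding Griess reagent and confirm spike recovery, or use ion chromatography.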